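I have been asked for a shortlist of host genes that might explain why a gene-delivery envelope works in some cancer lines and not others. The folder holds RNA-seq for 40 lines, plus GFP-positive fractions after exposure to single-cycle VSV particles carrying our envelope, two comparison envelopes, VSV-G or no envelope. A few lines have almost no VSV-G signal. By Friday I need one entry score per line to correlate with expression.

Each green cell records two successes: the envelope got the particle in, and the cell expressed the core. A dark VSV-G well could reflect failure of either. If another envelope reproducibly beats the dose-matched envelope-free wells, the core works and that line belongs in my correlation. Lines dark with everything stay unresolved.

I must also avoid dividing by VSV-G. Poor VSV-G entry would masquerade as excellent entry by our envelope, and my shortlist could fill with genes that track the control.

So I will take unsaturated wells with equal cell numbers, convert each positive fraction p to m = −ln(1 − p), and compute T = (m − m_background)/v, with v the stock volume. The value to correlate is log10(T_line/T_reference), using the same stock on one fixed susceptible line. Undetected entry in a retained line goes in as an upper bound.

This score is an untested convention, so I will check whether a few lines drive the ranking and propose knockdowns for the leading genes.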